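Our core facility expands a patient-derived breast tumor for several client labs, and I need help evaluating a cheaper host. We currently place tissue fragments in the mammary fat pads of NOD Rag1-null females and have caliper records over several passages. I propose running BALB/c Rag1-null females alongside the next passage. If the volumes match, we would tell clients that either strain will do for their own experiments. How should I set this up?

Your advice would reach clients who implant under the skin, so your comparison needs flank tumors too. A breast cancer line can grow equally across Rag1-null backgrounds in the fat pad while differing among them subcutaneously. Keep the fat pad groups as well, since that same line can reveal dependence on a host stromal gene only there. This knowledge comes from very limited cell line work, and fragments bring some stroma with them, so you must establish the pattern for your material.

Begin with a small pilot at both sites to learn the take rate, growth speed and variability. Decide what volume ratio clients would accept as equivalent, and choose animal numbers accordingly.

Next, randomly assign age-matched females of each strain to the flank or fourth fat pad. Include C57BL/6 Rag1-null mice if you can. Their contrast with NOD in the flank is a useful check that the assay can reveal host differences, although it is not guaranteed for your tumor.

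Cut equally sized, viable fragments from one passage and distribute each donor tumor across all groups. Keep handling and surgery as similar as possible. Use Matrigel only if engraftment requires it, because it might blur differences between hosts.

Calculate volume as length × width²/2 at each measurement, and record failed engraftments separately. Fragments may need much longer than the four weeks suitable for a fast cell line. Schedule the main comparison before tumors pass roughly 500 mm³, when necrosis and ulceration become concerns.

Analyze log volume with strain, site, time and their interactions, including a random effect for mouse and accounting for donor tumor. Test the strain-by-site term, then compare each site's strain ratio and confidence interval with your acceptance range.

Finally, issue a separate recommendation for each site. A match in the fat pad supports substitution only for tumor size there, with that fragment size and growth period.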